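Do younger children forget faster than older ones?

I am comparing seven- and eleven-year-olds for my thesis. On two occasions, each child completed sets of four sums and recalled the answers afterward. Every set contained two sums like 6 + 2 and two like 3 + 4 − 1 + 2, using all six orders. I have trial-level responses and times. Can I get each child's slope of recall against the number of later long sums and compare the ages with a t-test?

Those slopes would mix two effects. Children recall a long sum's own answer less well, even though retention begins only after it is solved. In your sets, an answer followed by two long sums must come from a short one. Easier answers get longer waits, so slopes flatten or even reverse, including within one position.

The bias is roughly the long-sum cost times the difference between delay conditions in their share of long-sum answers. If that cost differs by age, you could find an age difference despite identical forgetting. Here is what to do.

1. Mark recall against the answer each child produced. Otherwise, younger children's calculation slips will count as memory failures.

2. For each age, tabulate accuracy by position, own length and number of later long sums. Keep only delay comparisons matched on position and own length. Yours will come from positions two and three. At position one, own length determines the later count, and nothing follows position four.

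3. Fit logit(P correct) = child intercept + categorical position + occasion + b × own sum is long + d × later long sums. Let position, b and d vary by age. The age difference in d addresses your question. For a rate per second, substitute measured later solving time, which is useful because younger children usually calculate more slowly.

4. Remove the b terms and refit. If d approaches zero or becomes positive, that suggests masking.

5. Check whether wrong recalls match intermediate totals more often than equally close numbers. Competition from those totals is a plausible but untested explanation of the cost.

6. Examine positions and occasions separately before pooling. Practice can raise scores substantially and alter order effects, so confirm that orders were counterbalanced across occasions.

7. If you can collect more data, vary lengths independently, including the number of long sums per set. With exactly two, preceding, own and later lengths cannot all be separated, which you should state as a limitation.

Finally, d includes interference as well as elapsed time, so an age difference would not establish faster decay.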